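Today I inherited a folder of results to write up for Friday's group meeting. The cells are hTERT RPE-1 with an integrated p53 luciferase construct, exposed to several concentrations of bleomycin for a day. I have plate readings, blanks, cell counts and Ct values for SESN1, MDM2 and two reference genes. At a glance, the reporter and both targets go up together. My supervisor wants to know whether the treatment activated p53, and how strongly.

I should first ask whether anything besides p53 could lift both readouts. That can happen with intercalators that push histones off DNA, such as aclarubicin or doxorubicin. Reports of it conflict, so with one of those drugs, the thing to do would be to check in matched cells lacking p53.

These plates got bleomycin, though. It binds and cuts DNA, but it leaves nucleosomes intact, and its strand breaks signal to p53 in the familiar way. It is the very drug I would pick as a p53-dependent control. I have no reason to hold up the summary to make a knockout line.

I'll subtract the blanks, divide luminescence by cell count, and express each dose relative to vehicle. For the transcripts, I'll confirm that the reference genes are steady and calculate fold change as 2^(−ΔΔCt). I'll plot the individual replicates and flag any concentration with heavy cell loss.

If the rise holds after normalization, I'll tell my supervisor that bleomycin activated p53 and give the fold induction at each dose.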